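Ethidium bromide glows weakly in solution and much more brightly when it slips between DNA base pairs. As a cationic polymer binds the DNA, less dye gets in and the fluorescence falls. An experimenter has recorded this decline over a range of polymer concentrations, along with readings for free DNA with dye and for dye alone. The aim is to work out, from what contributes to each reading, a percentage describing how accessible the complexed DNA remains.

First measure the background that actually lies beneath each sample. Prepare polymer and dye without DNA at every concentration, treat them like the complexes, and read them on the same plate. Call that reading P.

To see why, let dye alone read B and free DNA with dye read D. Fully accessible DNA adds D − B. A polymer that quenches a fraction q of the background leaves P = (1 − q)B. A complex with relative accessibility a thus reads approximately S = P + a(D − B). Rearranging gives the percentage, 100a = 100 × (S − P)/(D − B).

Using B in place of P lowers the answer by 100 × qB/(D − B) points. In particular, S = B gives an apparent zero although that much accessibility remains. For PNIPAm-graft-PEG-block-polylysine, q can approach 0.25, which would hide about 12 points if D were three times B. That estimate of q is tentative, so obtain yours from 1 − P/B.

The derivation assumes that bound and free polymer quench alike and that intercalated dye is unaffected. Neither is guaranteed, so confirm binding by gel retardation.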